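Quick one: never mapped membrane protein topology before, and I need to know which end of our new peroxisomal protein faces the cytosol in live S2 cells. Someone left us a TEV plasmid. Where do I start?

Make two constructs, one with GFP at each end of your protein, joined through a TEV site with short flexible linkers. Cytosolic TEV will release GFP from an exposed end, turning puncta diffuse, while GFP facing the matrix stays punctate.

- Sequence the TEV plasmid first. You need a fly promoter and no targeting signal. Ideally, move it into copper-inducible pMT, so you can let your protein insert before cutting.
- Express each fusion modestly with mCherry-PTS1 and check colocalisation, since either tag could disrupt targeting.
- Include a known cytosol-facing fusion, such as cleavable GFP on the C terminus of Pex3, and a cleavable matrix reporter. Run everything without the TEV plasmid too, because pMT leaks.
- About 48 hours after transfection, add 0.5 mM copper sulfate. Image at 0, 6 and 24 hours on concanavalin A-coated glass, which flattens the cells.
- Confirm cleavage by GFP blot, lysing directly in hot SDS buffer so TEV can't cut afterwards. If the matrix reporter is cut but stays punctate, TEV may have ridden in with it, so judge topology by where the GFP ends up.

Run a topology prediction too, as both ends may face the same side. Trust early GFP release most, since newly made protein can be cut before insertion.

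An uncut end could simply be buried, so try a longer linker. If it remains ambiguous, immunostain fixed cells using about 25 µg/ml digitonin versus 0.2% Triton X-100. Matrix-facing tags should stain only with Triton.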